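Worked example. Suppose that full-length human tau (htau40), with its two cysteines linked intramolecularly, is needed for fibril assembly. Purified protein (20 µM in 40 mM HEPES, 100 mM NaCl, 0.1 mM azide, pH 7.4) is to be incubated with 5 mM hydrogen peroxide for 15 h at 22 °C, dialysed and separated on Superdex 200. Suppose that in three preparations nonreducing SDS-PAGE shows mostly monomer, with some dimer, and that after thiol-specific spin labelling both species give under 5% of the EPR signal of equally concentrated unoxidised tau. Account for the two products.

Peroxide converts a thiol to a sulfenic acid, which reacts with another thiol to form a disulfide. The spin label attaches only to free thiols, so both products have essentially none left. Overoxidation to sulfinic or sulfonic acid would also block labelling, but tau's two cysteines, Cys291 and Cys322, sit close together on a flexible chain, and disulfide closure should far outrun a second attack by 5 mM peroxide. At only 20 µM protein, closure within one chain is also favoured.

The monomer is therefore the desired tau with an intramolecular Cys291–Cys322 disulfide. The dimer contains two intermolecular disulfides, since a single bridge with two free thiols would retain about half the signal.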